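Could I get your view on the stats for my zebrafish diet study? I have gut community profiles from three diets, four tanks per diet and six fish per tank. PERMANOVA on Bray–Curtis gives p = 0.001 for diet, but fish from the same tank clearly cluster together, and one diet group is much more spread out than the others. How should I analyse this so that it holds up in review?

Treat the tank as your experimental unit. Diet was assigned to 12 tanks, so permuting 72 fish freely overstates the evidence.

1. Average the fish's relative abundances within each tank, calculate Bray–Curtis and run PERMANOVA on those 12 profiles with 9,999 permutations. Report R² alongside p.

2. To retain individual fish, use a nested model that tests diet against tank variation and permutes whole tanks. Don't use strata = tank in adonis2, because shuffling within tanks cannot test diet.

3. Run betadisper on the tank profiles, then separately compare each tank's mean fish-to-centroid distance across diets. This distinguishes variable tanks from variable fish. Your balanced design makes PERMANOVA fairly robust, but if spread differs and groups overlap, don't claim a simple compositional shift.

4. Emphasise effect sizes for pairwise comparisons. Four tanks against four gives only 35 distinct splits, so the smallest exact p is about 0.029 before correction.

5. For alpha diversity and individual taxa, use mixed models with tank as a random effect, correcting for false discovery across taxa.

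Show a PCoA with fish coloured by diet and tank centroids marked, and check that the spread isn't due to low depth or one odd tank. Repeating with Aitchison distance makes a useful sensitivity check. If significance disappears, report the effect as inconclusive with four tanks per diet.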